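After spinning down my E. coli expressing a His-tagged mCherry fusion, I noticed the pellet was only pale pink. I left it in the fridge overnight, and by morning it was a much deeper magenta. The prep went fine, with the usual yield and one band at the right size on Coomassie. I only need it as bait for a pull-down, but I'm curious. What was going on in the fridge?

Your mCherry was finishing its maturation. The protein folds first and then builds its chromophore from three of its own amino acids, through reactions that need molecular oxygen. Until those are complete, it has no red colour.

A dense, strongly expressing culture uses oxygen about as fast as shaking supplies it, so you can harvest a lot of folded but immature protein, along with some that was only just made. In the fridge, protein synthesis and respiration slow right down, allowing oxygen to diffuse into the pellet. Maturation is also slower in the cold, but it needs no enzymes or cellular energy, and overnight is enough for much of the backlog to clear. You had essentially the same amount of protein in the morning, with more of it coloured.

Nothing is wrong, and with your usual yield and a single band of the right size, I'd go ahead with the pull-down. Chromophore maturity shouldn't affect the His tag or binding to your bait. Just measure the concentration by A280 or Bradford, because absorbance at 587 nm counts only mature molecules. Next time, don't judge expression by the colour of a fresh pellet.

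One related quirk is that boiling mature mCherry in SDS can break the backbone at the chromophore. If extra bands appear on your pull-down gel, compare them with a bait-only lane before taking them for binding partners.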